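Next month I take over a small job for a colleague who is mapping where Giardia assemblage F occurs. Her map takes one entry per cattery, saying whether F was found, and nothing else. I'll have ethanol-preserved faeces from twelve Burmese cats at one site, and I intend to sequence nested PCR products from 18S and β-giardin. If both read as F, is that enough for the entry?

Let me think about what could make that entry wrong. Cat samples can read as F at both these genes and still turn up assemblage B at glutamate dehydrogenase. If I were counting potentially zoonotic infections, or advising someone who handles the cats, I would run that third gene on all twelve and treat the count as a floor.

The map, though, records only whether F was found. That is a claim of presence, and two agreeing loci support it. Whatever else these cats carry, the F sequences still stand, and an extra assay that fails in most cats would leave the entry as it was.

Ordinary care will do. I'll use an 18S amplicon that takes in the 5′ positions separating F from the other assemblages, carry blanks through both PCR rounds, inspect the traces and compare them with references. My note to her will make no claim about A or B.

I'll keep the two-locus plan, and mark the cattery positive for F if both genes show it.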